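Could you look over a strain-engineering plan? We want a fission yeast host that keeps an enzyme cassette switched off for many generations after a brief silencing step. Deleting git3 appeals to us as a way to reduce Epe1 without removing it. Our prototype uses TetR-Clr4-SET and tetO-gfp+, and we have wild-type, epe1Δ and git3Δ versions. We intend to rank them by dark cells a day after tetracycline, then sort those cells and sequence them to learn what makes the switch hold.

A late dark fraction reflects both how well cells were silenced initially and how well they kept that state. Deleting epe1 leaves initial silencing intact. Deleting git3, or lowering glucose, weakens it at this reporter despite increasing spreading at a native boundary. The cause is unknown and the evidence is limited, so treat this plan as reasoned rather than validated.

1. Before booking the sorter, run every strain without tetracycline. Fix the off gate at the 99th percentile of GFP-negative cells and compare entire distributions with silenced wild-type and unsilenced controls. This decides whether you can rank the hosts at all.

2. For strains with matching baselines, calculate retention = final off fraction / initial off fraction. Compare by doublings as well as hours, because slow division exaggerates persistence.

3. If git3Δ is shifted, record an initial silencing defect and leave its inheritance unranked. The ratio cannot correct for different starting chromatin and becomes unstable when few cells are off. Do not sequence its late dark cells as a memory population.

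4. If it has a distinct off population, consider sorting that before release. Check H3K9 methylation by ChIP and follow the cells with and without tetracycline. The answer applies only to that subset.

5. Assess Epe1 function separately with ade6+ just outside the mating-type boundary, using colony color and RT-qPCR. Expect git3Δ to increase silencing, though less than epe1Δ. Six hours in 0.1% glucose with 3% glycerol should roughly halve wild-type reporter expression and barely affect git3Δ.

6. Confirm that this effect runs through Epe1. At the boundary, epe1Δ git3Δ should resemble epe1Δ, while activating Pka1 with cgs1Δ should raise Epe1 and reduce spreading in git3Δ. Measure Epe1 protein, since the control is translational and RNA-seq would miss it.

Boundary spreading will not prove that your switch holds, and a poor baseline will not prove that memory is absent.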